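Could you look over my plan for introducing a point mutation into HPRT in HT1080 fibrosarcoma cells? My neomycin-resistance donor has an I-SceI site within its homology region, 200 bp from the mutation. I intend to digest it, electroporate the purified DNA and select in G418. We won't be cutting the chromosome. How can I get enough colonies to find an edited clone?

Skip the digest. Electroporate 10 micrograms of circular donor with about 13 micrograms of plasmid expressing nuclear-localized I-SceI in 0.8 mL, so that cutting happens inside the cells. Pre-cutting can cost you about two thirds of your resistant colonies per viable cell and may leave you without targeted clones.

Also move the cut about 1 kb from your mutation, keeping homology on both sides, because nearby edits are often lost. The evidence for both recommendations is narrow, so pilot both donor forms with equal total DNA and sequence the edit in every candidate.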